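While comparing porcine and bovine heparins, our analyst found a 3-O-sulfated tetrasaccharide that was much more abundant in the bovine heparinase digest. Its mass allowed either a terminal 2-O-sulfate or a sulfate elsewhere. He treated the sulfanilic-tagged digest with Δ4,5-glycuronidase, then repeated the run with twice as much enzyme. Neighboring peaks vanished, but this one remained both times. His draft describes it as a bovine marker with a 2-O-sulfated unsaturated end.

A persistent peak like this can arise in two ways. A terminal 2-O-sulfate may block the enzyme, or the tetrasaccharide may have a free 2-OH and simply be a poor substrate. The latter is common among 3-O-sulfated tetrasaccharides, probably in part when the adjacent glucosamine lacks 6-O-sulfate. Neither extra enzyme nor the loss of neighboring peaks tells him which applies.

The claim needs a Δ4,5 2-O-sulfatase experiment. He should use 20 milliunits, alone, on 100 µL of tagged digest diluted three- to fivefold in 5 mM sodium phosphate, pH 7.0. After 24 hours at room temperature, he should compare it with untreated digest by LC-MS. If the marker gives way to a differently retained product 79.96 Da lighter, possibly an existing peak, 2-O-sulfation is supported. If it stays put, the position is probably free.

The untagged marker supplies the cross-check. Its maximum near 232 nm should match a 2-O-sulfated reference, about 2 nm below a 2-OH reference run identically. Until both results agree, the draft should call the assignment tentative.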